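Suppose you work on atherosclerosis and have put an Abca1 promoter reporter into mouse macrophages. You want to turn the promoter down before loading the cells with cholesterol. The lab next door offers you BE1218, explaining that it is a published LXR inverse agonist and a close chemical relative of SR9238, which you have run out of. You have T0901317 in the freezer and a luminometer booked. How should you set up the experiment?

First find out which way BE1218 moves your promoter. Neither its label nor its relatives can tell you. On limited evidence, it partially activates an ABCA1 reporter in human astrocytoma cells, where SR9238 and GSK2033 suppress it. Your macrophages could differ again.

So titrate it in those macrophages, beside vehicle and T0901317, and compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Use it as a suppressor only if that number is clearly negative at your working concentration. Coactivator recruitment to LXRβ is useful supporting evidence, but the cells decide.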